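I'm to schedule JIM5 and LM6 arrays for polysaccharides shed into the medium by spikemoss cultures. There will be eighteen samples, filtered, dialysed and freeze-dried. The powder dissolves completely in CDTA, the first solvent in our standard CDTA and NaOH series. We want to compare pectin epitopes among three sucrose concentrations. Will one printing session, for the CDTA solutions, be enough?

Leftover sucrose could skew the powder weights, but dialysis removes it. What makes me hesitate is stopping at the mild solvent, since anything left undissolved escapes measurement. With spikemoss walls, that means most of the pectin signal. It takes NaOH to release it, and I would need a second set of spots for every pectin antibody, including JIM5, which still binds after that treatment.

But pectin can only be left behind if there is an insoluble residue to hold it. These polymers have already left the wall, and the entire powder goes into solution, so NaOH would have no pellet to act on. I'll book one session, print the eighteen CDTA solutions at our normal dilutions, and probe with both antibodies.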